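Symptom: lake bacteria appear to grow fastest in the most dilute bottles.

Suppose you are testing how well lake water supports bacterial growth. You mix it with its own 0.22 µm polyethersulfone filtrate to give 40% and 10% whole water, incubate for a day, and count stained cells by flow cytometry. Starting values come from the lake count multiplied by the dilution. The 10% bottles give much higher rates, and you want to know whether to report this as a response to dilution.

Water that has been through a 0.22 µm filter can still contain cells. In coastal surface seawater, around a tenth of the heterotrophic prokaryotes pass polyethersulfone, with small-celled groups overrepresented among them. The fraction is not established for fresh water, so measure it for your lake before interpreting the trend. Any cells supplied by the diluent are missing from your calculated starting values and get scored as growth, most heavily in the most dilute bottles.

1. Filter a fresh batch using your usual membrane and volume. Membrane material affects passage, so a value from another filter type is no substitute.

2. Count stained lake water, the new filtrate and a cell-free blank. Keep the cytometer settings the same throughout, and make them sensitive enough for small, faint cells.

3. When the filtrate is higher than the blank, subtract the blank from both other counts and divide filtrate by lake water to obtain f. When it is no higher, regard starting carryover as negligible.

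4. Work out the expected start as N₀ = N × [D + (1 − D) × f], with N the lake count and D the proportion of whole water. Your original calculation overstates the rate by ln[N₀/(N × D)]/t over an incubation of length t. If f were 0.1, for example, that would be about 0.14 per day at 40% and 0.64 per day at 10%.

5. Repeat the incubation, counting every bottle at time zero and at the end. Calculate ln(Nₜ/N₀)/t from those measurements. Never use the filtrate as the blank, since any cells in it belong in the total.

6. Include filtrate-only bottles whatever step 3 shows, as even a few passing cells may grow.

7. If you need diluent with fewer cells, try 0.1 µm filtration first and count again to see what still passes.

Report a response to dilution if the difference remains in the rates calculated from measured starting counts.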